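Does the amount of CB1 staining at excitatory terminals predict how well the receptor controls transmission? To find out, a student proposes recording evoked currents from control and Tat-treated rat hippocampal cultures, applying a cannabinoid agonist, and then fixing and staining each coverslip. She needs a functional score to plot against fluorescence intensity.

The customary score, inhibition by WIN55,212-2, can stay constant while CB1 function falls. At these synapses, one or more forms of Tat preserve its curve yet weaken 2-AG and THC responses. Measured inhibition thus depends on the ligand, and a flat WIN55,212-2 plot cannot show that staining is irrelevant.

A useful score must register the loss. Calculate −log(EC50) from full 2-AG curves, and 1 − (drug current / baseline current) for 1 µM THC. Since labs obtain different results, she should check both against WIN55,212-2 in treated and control dishes, then plot staining against these two scores.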